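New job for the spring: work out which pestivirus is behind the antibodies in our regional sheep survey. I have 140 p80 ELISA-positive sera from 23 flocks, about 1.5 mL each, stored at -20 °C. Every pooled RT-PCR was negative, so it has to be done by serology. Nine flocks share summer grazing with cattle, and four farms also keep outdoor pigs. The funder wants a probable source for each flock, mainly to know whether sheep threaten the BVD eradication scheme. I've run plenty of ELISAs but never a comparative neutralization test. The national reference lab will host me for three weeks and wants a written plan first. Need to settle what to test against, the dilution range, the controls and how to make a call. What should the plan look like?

Plan to titrate each serum in parallel against a local border disease virus (BDV), your dominant cattle BVDV-1 subtype, BVDV-2 and classical swine fever virus (CSFV), even for flocks without pigs. Use CSFV genotype 1 (Alfort/187) and preferably two genotype 2 strains (Diepholz, Catalonia01), plus the CSFV-related Italian ovine pestivirus if obtainable. Antibodies to that virus can neutralize genotype 2 strongly but genotype 1 poorly, so with Alfort alone they can pass for BDV. Agree containment and reactor handling beforehand, since CSFV is notifiable.

- Heat-inactivate at 56 °C for 30 minutes, then run duplicate twofold dilutions from 1:10 to 1:20,480, further if needed. A 0.5 mL aliquot covers repeats.
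- Incubate with 100 TCID50 per well for an hour at 37 °C, add cells, and immunostain after four to five days. Use pestivirus-free cells and calf serum free of both virus and antibody.
- Include homologous antisera, negative serum, cell-only wells, serum toxicity wells and back-titrations (accept 30 to 300 TCID50).
- Take each virus species' highest titer, and assign a serum when one is at least fourfold above all others. Repeat closer results, ideally adding a second BDV strain.
- Genotype 2 titers at least fourfold above BDV and BVDV suggest a CSFV-related virus without proving which. Refer these for CSFV exclusion, and seek virus to sequence from abortions or weak lambs.
- I'd call a flock when at least three sera are assigned and 80% agree. Report the others as provisional, mixed or unresolved.

Allow about 35 plates per virus, with one week each for a pilot, the main run and repeats.

Tell the funder that BVDV antibodies often reflect spillover from cattle, so compare calls with sheep ages and contact herds' BVD histories. BDV matters too, because it infects cattle and confuses surveillance. Where young sheep are seropositive, follow up with individual PCR for persistently infected lambs.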